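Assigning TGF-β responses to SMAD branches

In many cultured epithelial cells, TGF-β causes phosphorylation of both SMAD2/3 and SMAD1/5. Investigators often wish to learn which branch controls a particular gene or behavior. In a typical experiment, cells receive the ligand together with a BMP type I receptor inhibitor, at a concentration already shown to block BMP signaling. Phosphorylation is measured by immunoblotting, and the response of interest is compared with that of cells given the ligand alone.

The inhibitor concentration was validated against BMP, yet the stimulus is TGF-β. Under TGF-β, 1 µM LDN-193189 suppresses SMAD1/5 phosphorylation incompletely, so the branch's importance can be underestimated. Inhibited ACVR1 may still deliver SMAD1/5 to TGFBR1, although this remains unproven.

To complete the block, apply 0.125–0.25 µM SB-431542 alongside the LDN-193189. Such light inhibition of TGFBR1 leaves SMAD2 phosphorylation largely intact. Because these amounts derive from a few mammary lines, titrate in each new line, selecting the lowest concentration that restores baseline phospho-SMAD1/5 at its usual peak time while preserving phospho-SMAD2.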